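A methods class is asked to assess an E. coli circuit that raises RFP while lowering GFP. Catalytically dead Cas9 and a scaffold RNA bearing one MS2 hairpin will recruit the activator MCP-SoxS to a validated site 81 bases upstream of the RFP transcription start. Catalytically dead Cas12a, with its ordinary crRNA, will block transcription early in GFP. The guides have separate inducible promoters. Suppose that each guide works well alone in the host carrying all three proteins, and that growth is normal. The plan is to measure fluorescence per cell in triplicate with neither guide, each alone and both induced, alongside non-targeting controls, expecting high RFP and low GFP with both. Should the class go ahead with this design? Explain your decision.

Your decision turns on whether inducing both guides creates a problem that neither shows alone, so consider what each RNA meets after it is made.

The scaffold RNA loads into dCas9, and its MS2 hairpin binds MCP-SoxS. It also encounters dCas12a, which normally keeps its RNA-processing activity even when its DNA cutting is disabled. Could it cut or capture the scaffold? That activity depends on its own repeat structure, and the scaffold already works with dCas12a present, so this concern falls away.

The crRNA loads into dCas12a, which recognizes a different handle from dCas9. The two guides therefore should not compete for a shared Cas protein, as they could in a circuit built on dCas9 alone, where the reported effect on activation varies between labs. The crRNA also has no MS2 hairpin, so it should neither drain the activator away from RFP nor bring it to GFP. Its success in the presence of MCP-SoxS supports that.

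On the DNA, activation is known to be sensitive to position, but the site 81 bases upstream is validated. The blocking complex sits in a different gene and has likewise been shown to work. Nothing stated suggests that either would obstruct the other.

That leaves shared resources and the readout. The host already makes all three proteins and grows normally, and a second small RNA adds little burden. Strong RFP production could lower GFP somewhat, or one inducer could affect the other promoter, but the single-guide and non-targeting conditions would reveal meaningful effects of that kind. Existing GFP must be diluted by growth before repression shows, which is equally true in the single-guide condition that already works. Measuring per cell accounts for differences in culture density.

I am fairly confident that you will see basal RFP and high GFP with neither guide, raised RFP with the scaffold alone, lowered GFP with the crRNA alone, and high RFP with low GFP when both are induced. The class should go ahead with the design as it stands.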